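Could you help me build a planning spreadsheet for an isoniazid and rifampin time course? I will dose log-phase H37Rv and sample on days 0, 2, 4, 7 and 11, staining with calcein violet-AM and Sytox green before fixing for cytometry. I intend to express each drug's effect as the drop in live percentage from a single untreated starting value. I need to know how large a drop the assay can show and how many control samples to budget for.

Enter 90–95% calcein-only and 0–5% Sytox-only for day zero, which leaves about 90 points of possible decline. Reducing that to 65% for the waxy wall and fixative would understate your range by nearly a third. Neither causes much loss.

1. Confirm the starting value in a fresh culture, as it reflects just one laboratory's conditions. Fit the live polygon's Sytox edge around the dual-stained healthy population, and locate dead cells with a stained heat-killed sample. An unstained threshold can create apparent damage before dosing.
2. Budget untreated samples for all five dates in every replicate. Without any drug, cells drift into the double-positive gate, leaving around 60% calcein-only on your last day. A single baseline would credit that drift to treatment.
3. Calculate each effect as the same-day untreated percentage minus the treated percentage.
4. Keep the late samples. Isoniazid may produce Sytox staining in two to four days, whereas rifampin may take seven to eleven.
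5. Plate in parallel, because rifampin can leave most cells calcein-positive even when very few can form colonies.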